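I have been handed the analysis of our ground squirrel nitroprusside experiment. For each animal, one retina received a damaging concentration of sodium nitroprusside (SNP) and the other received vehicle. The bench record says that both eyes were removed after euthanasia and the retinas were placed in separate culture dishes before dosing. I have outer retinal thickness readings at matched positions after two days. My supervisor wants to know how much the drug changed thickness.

My first thought is to pair the retinas by animal, but I should ask whether the vehicle side could have been affected. In living ground squirrels, a damaging intravitreal dose of SNP can injure the opposite eye too. The evidence is slim and the route is unknown, but such injury would make a paired difference too small. For that experiment I would want individual baselines and animals that never received SNP.

Here, though, the retinas were already in separate dishes when the drug was added. They shared no circulation, nerves, or medium. Whatever carries the effect between eyes in an animal, it cannot connect these samples. The vehicle retina is a sound control, and pairing helps remove variation between donors.

I will therefore go ahead as usual. I will average the positions within each retina, subtract the vehicle value from the SNP value for each donor, and report the mean difference with its paired confidence interval. My sample size is the number of squirrels, and I need no additional control animals.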